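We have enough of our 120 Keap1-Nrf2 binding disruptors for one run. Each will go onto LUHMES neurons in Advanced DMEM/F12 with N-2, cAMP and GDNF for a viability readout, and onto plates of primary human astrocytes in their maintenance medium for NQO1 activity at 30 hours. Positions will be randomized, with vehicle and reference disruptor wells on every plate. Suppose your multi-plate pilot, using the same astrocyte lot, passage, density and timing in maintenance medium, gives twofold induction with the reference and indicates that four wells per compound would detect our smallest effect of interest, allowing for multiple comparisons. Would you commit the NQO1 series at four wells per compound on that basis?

With only one run, we need the pilot to represent the plates we will actually read. It matches them in astrocyte lot, passage, density, timing and medium, spans several plates, and allows for multiple comparisons. Its power estimate also concerns our smallest effect of interest, so we are not assuming that every compound will match the twofold reference.

An NQO1 activity assay ordinarily registers dye reduction by cell lysate, so what could leave that signal flat despite a working disruptor? The medium could shift basal Nrf2 activity and compress the response. Advanced DMEM/F12 contains antioxidants, but it goes only on the neurons. The astrocytes stay in maintenance medium, where the reference has already shown room for induction and shown that 30 hours is long enough. A plate that fails on the day will reveal itself through its reference wells, and randomization keeps edge effects from tracking particular compounds.

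We could also get a flat signal because a compound kills some astrocytes while inducing the rest, or a raised one because there are more cells. Neuronal viability would not settle that, but expressing activity per unit protein, as is standard for this assay, largely does. Direct dye reduction or enzyme inhibition by a compound is limited by removing the medium before lysis. Some compounds might induce NQO1 through cellular stress, but these are already identified binding disruptors, and attributing the mechanism of an individual hit is a separate question that extra replicates would not answer. A compound that cannot enter cells is a legitimate negative here.

That leaves the possibility that test wells vary somewhat more than pilot wells. This could cost us a borderline compound, but we have no specific reason to expect it across the series, and the pilot measured variability in the very system we will use. The risk of wasting the run through inadequate replication is low, so we would commit at four wells per compound.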